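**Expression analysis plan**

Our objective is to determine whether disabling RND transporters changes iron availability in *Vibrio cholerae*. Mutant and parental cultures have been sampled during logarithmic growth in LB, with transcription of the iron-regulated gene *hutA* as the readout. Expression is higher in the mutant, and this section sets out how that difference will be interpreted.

Expression of *hutA* reflects both Fur repression and CpxR activation, and efflux loss activates CpxR in LB. We will therefore compute mutant-to-parent ratios for *hutA*, *irgA*, *tonB1* and *vibF*, then repeat with *cpxR* deleted from both strains. A coordinated increase persisting without CpxR will indicate Fur derepression. The anticipated pattern, an increase confined to *hutA* and abolished by the deletion, will indicate Cpx induction without evidence of iron limitation in this medium. Adding iron or eliminating siderophore synthesis cannot replace these comparisons, because each also switches Cpx off.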